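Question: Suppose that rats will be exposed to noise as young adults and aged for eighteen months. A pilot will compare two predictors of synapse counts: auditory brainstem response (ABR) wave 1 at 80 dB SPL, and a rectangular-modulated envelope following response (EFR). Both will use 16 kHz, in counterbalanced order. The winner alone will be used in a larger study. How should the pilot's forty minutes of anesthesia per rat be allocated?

Model answer: Drifting anesthetic depth might seem the chief scheduling problem, but counterbalancing keeps it from favoring either test.

More consequential is that a method could be discarded after being tried at just one intensity, near the top of its range. Such settings are adopted to swamp an interfering variable, and they may flatten the differences of interest along with it. Repeating the measurement reduces noise but cannot restore information that the setting fails to capture.

In this pilot, the interference comes from outer hair cell dysfunction, and the differences of interest are in synapse number. Loud tones recruit remote cochlear regions and may be less affected by missing fibers, although neither explanation is established. Spending all the ABR time at 80 dB could yield a convincing EFR victory and eliminate an equally good test.

In mice with broad loss, wave 1 at 60 dB SPL predicts counts better than 80 dB amplitude or growth slopes, despite varied thresholds, and approximately matches the best EFR. For rats this is a suspicion that the pilot should test. Reserve one block for the EFR and divide the remainder among 60, 70 and 80 dB, giving 60 enough averages to resolve wave 1 in the worst ears. Compare root-mean-square errors by repeated ten-fold cross-validation grouped by rat, selecting the ABR level within training folds, and only then choose the larger study's test.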